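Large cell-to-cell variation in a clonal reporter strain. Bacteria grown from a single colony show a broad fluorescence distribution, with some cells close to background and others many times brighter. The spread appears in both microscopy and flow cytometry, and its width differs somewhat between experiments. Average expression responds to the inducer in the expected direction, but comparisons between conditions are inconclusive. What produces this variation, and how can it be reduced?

The likeliest cause is uneven induction, especially with arabinose or lactose systems at intermediate doses. Cells that take up some inducer make more transporter and switch fully on, while others stay off. Run a dose series by flow: if the fraction of bright cells changes and the spread narrows at saturation, this is your answer. Use saturating inducer, or get graded control with IPTG in a lacY mutant or arabinose in a strain with constitutive transport.

Plasmid copy variation or loss comes next, if the reporter is plasmid borne. Compare colony counts with and without antibiotic, and replace ampicillin selection, which fades during growth. A low-copy vector or chromosomal integration is the lasting fix, at some cost in brightness.

Growth history probably explains the differences between experiments. Dilute overnight cultures at least 1:500, aerate well, and induce at a fixed OD600 near 0.2 for a fixed time. Gate on similar cell size and exclude clumps and dead cells.

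If the spread persists, add a constitutive second color. Correlated signals indicate cell-wide differences that a ratio will reduce, while independent variation points to the promoter itself and may be real biology.

For comparisons, report the fraction of positive cells and their median intensity, using at least three independent cultures as replicates and running all conditions on the same day.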